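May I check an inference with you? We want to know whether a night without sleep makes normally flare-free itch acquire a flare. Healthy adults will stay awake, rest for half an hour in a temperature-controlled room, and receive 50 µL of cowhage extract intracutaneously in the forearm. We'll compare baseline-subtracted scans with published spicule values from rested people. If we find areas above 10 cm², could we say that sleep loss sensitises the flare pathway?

Altered resting blood flow is the usual concern with tired volunteers, but you acclimatise them and subtract each baseline.

Your groups differ in something besides sleep, namely how the stimulus enters the tissue. That can change which cells respond at all, and any resulting difference gets credited to the condition under study.

Here it could account for your entire result. Rested people also develop a flare of around 14 cm² after injected cowhage extract, although spicules give them only about 1 cm². The injection probably reaches mechano-insensitive C-fibres lying below the spicule tips. You would be reporting a normal response as sensitisation.

Start from a stimulus that really is flare-free as you give it. With cowhage, that means spicules only. If you prefer injecting, use 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Test the same people rested and sleep-deprived, in counterbalanced order, with identical delivery and a vehicle site each time. A spreading flare that appeared only after the sleepless night would then support your claim.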